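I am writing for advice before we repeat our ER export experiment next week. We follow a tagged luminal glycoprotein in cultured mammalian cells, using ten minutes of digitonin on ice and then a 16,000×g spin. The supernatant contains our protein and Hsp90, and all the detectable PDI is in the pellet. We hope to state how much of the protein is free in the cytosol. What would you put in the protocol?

Plan around a second spin. Your present supernatant still holds small cargo vesicles, which PDI reports poorly, so treat its signal as the most free protein you could have extracted.

1. Reserve an aliquot and clear the remainder at 100,000×g for 30 minutes at 4°C.
2. Probe every fraction for ERGIC-53, which should be absent after clearing.
3. Expose both supernatants to 0.3 mg/ml trypsin for an hour at 4°C. Free protein should disappear, while vesicle cargo persists unless you add Triton X-100.
4. Match cell equivalents, then divide the cleared signal by its sum with both pellets.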